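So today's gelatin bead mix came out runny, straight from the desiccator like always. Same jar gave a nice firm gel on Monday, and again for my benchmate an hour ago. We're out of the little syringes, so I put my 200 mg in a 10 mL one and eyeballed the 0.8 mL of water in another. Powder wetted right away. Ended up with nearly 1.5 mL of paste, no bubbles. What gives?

You almost certainly added too much water. Your 200 mg of gelatin takes up about 0.15 mL, so with 0.8 mL of water you should get roughly 0.95 mL of paste. Swelling only moves water into the beads, so nearly 1.5 mL without bubbles means about 1.3 mL went in. That takes you from 20% solids to about 13%, plenty to turn a firm bead gel runny, and half a millilitre is easy to miss in a big syringe. The instant wetting and your benchmate's good gel say the powder is fine.

You can go either of two ways:

- To remake it, weigh 0.80 g of water into a tared syringe and mix with a fresh 200 mg as usual. I'd do this for anything you plan to measure.
- To rescue it, add about 125 mg of powder, mix and allow the usual hydration time. The concentration will be approximate, because that 1.5 mL reading also came from a big barrel.

If the weighed batch is still soft, the 10 mL syringes may be mixing poorly, since such a small volume gives you very little plunger travel. Push each stroke fully home, or make a triple batch of 600 mg and 2.40 g of water until the little syringes are back.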